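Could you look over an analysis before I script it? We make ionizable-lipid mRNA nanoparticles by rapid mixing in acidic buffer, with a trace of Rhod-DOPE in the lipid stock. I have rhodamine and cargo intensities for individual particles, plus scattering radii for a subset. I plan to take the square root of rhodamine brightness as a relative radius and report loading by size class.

Expect to need the cube root. Premixed Rhod-DOPE tends to track volume, probably because its negative charge carries it inside with the protonated lipid, just like mRNA. A square root would make a twofold radius difference look 2.8-fold. Cargo/rhodamine should also stay nearly constant across sizes when loading is uniform.

The evidence is limited to MC3, so first fit log rhodamine against log radius in your scattering subset. Use that slope, b, to calculate relative radius as intensity^(1/b). If you want a signal proportional to area, label the PEG-lipid.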